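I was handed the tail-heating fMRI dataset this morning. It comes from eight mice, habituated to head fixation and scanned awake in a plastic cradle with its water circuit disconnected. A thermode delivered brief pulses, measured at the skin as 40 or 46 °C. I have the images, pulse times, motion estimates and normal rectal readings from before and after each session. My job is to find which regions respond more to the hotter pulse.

Could the cradle have been a second heat stimulus? That happens when an anesthetized mouse depends on a small heated patch of floor to replace its heat loss, which can make the belly noxiously hot despite a normal core. But these mice were awake and keeping themselves warm, and the circuit was disconnected, so there was no heater beneath them. I'll proceed normally: correct motion, censor corrupted frames, model both pulse temperatures, and test the 46 minus 40 °C contrast across mice with correction for multiple comparisons.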